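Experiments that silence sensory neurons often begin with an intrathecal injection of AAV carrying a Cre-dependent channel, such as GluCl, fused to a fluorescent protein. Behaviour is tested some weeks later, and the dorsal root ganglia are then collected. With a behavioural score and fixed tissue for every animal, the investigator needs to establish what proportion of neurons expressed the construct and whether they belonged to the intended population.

Measure this proportion from the tag's mRNA. The fusion protein may be so scarce that immunostaining leaves positive and negative cells overlapping, giving unstable and probably low counts.

Perform amplified in situ hybridisation on RNase-free cryosections with a probe matching the tag, and counterstain the neurons. Companion sections receive a positive-control probe to verify RNA quality and a negative-control probe to measure background. With imaging settings held constant, calculate:

Threshold = mean negative-probe intensity + 2 × its standard deviation.

The expressing fraction is the number of neurons above threshold divided by the number examined, which should be about 300 or more per animal. Estimate leak in the same way in Cre-negative animals that received the virus, because tissue without vector cannot leak. Assess targeting by cell size or Cre-reporter overlap, and examine the spinal cord for spread.

Transcript detection does not establish channel function. The concern about immunostaining also rests on limited, qualitative experience. Antibodies remain suitable for abundant reporters, and for weak ones when pilot staining is unambiguous and agrees with hybridisation on neighbouring sections.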